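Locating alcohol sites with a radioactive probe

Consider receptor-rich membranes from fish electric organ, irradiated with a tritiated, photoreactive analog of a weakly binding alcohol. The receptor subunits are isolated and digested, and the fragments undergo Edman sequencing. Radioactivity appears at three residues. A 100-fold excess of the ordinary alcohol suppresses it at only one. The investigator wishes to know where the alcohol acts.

Counts arise where probe attached during irradiation, so they reflect both occupancy and local reactivity. A weak competitor may fail to displace a tighter probe, or may bind beside it. Suppression therefore strengthens one candidate while leaving the other two unresolved. Titrate the probe, plot counts per amount of peptide, and favor residues that label early and plateau. Advance unsuppressed residues when structural or functional evidence supports a pocket within one or two helical turns. Evidence for such missed sites is sparse, so check that the ranking retains any independently established site.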